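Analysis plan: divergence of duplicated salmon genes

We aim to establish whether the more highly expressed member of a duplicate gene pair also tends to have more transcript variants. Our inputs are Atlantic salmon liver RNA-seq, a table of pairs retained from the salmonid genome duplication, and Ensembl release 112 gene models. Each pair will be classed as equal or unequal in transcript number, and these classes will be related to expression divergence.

Before classifying pairs, we will tabulate distinct transcripts per gene across the unfiltered annotation and inspect the upper end. This release stops at ten, possibly for technical reasons, so ten will be read as "ten or more". Simple subtraction would call two such copies equal even if they differed widely.

Mean differences will therefore use only pairs with both copies below ten, and will describe only those pairs. The remainder will be reported separately, with their share of each expression group. Where one copy reaches ten, we will record only the direction of the difference. Where both do, the pair will be classed as unresolved.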